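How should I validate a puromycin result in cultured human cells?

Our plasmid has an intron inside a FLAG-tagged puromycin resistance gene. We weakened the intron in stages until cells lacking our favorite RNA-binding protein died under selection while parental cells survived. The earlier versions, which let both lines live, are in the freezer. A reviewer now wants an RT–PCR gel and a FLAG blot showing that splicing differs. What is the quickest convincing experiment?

You weakened the intron until the knockout died, which means the parental cells may also be splicing very little of it. Survival can require less enzyme than a blot detects, so your final plasmid could give two nearly blank lanes despite a real difference.

Thaw the earlier versions. Put each, plus the final one, into both lines without puromycin, then run the gel and blot. Use an intermediate version whose parental product stands well clear of background and whose knockout product is visibly reduced. It does not matter that both lines survive with it. I can't predict which version that will be in your cells, and the final one is fine if its parental bands are clear. Show the complete series beside the survival data.

Include the unweakened intron to check detection. If it works while both test lanes are empty, step up in strength.

Also run exon-junction RT–qPCR, checking specificity on intronless and intron-containing plasmids. With efficiencies near 100%, calculate 2^(Ct reference − Ct spliced), taking another transcript from the same vector as reference.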